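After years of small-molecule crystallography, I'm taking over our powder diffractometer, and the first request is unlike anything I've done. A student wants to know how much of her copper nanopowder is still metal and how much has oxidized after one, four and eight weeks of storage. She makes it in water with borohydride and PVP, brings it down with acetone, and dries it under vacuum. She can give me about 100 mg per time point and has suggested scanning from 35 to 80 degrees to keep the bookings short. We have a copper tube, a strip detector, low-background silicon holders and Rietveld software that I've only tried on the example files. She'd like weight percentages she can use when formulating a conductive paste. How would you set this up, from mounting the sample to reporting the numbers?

I'd use Rietveld refinement with a weighed internal standard and a wider scan. Ordinary refinement normalizes the modeled crystalline phases to 100%, ignoring PVP, amorphous oxide and any unmodeled salt, so it would overstate the metal in her paste.

1. Measure a fresh baseline, and run each aged sample promptly, with consistent air exposure.
2. Gently blend 40 mg with 10 mg of fine silicon of known crystallinity, weighed to 0.01 mg. Corundum overlaps copper's strongest peak. Prepare duplicates and reserve the remaining 20 mg.
3. Fill a shallow low-background well flush, since thin smears distort relative intensities. Use a ventilated enclosure and avoid hard grinding, as nanocopper can oxidize or ignite.
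4. Scan from 5 to 100 degrees in roughly 0.02 degree steps. Starting at 35 cuts into CuO's broad 35.5 degree peak and misses silicon at 28.4 and many salt peaks. Collect four 15 minute scans and sum them if unchanged. If oxide grows, use an airtight holder.
5. Look for Cu at 43.3 and 50.4 degrees, Cu2O at 36.4, and CuO at 35.5 and 38.7. Check extra peaks below 35 against sodium borates such as tincalconite (Na2B4O7·5H2O), and include any match in the refinement. Borohydride leaves borate, which dissolves poorly in acetone and may persist through repeated water/acetone washes.
6. Determine the instrument profile with a standard, then refine scales, background, displacement, cells and size broadening. Fix occupancies and thermal parameters at literature values, since they correlate with scale.
7. Multiply each refined percentage by weighed over refined silicon percentage, then divide by 0.8 to refer it to the original powder.
8. Report Cu, Cu2O, CuO, any crystalline borate, and amorphous or unidentified material by difference. Use whole percentages with the duplicate spread, and expect uncertainties of several points, partly from microabsorption.

Send the reserve for total copper by ICP. Any substantial excess over the crystalline phases' copper suggests amorphous oxide. Ask for boron and sodium too, since borate can also be amorphous. If there is much, she can wash future batches with deoxygenated water alone. If bookings are tight, unspiked scans show the oxidation trend, but won't give formulation numbers.

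She should also measure a test paste's resistivity at each age, because an oxide skin too thin for diffraction can still spoil conductivity.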